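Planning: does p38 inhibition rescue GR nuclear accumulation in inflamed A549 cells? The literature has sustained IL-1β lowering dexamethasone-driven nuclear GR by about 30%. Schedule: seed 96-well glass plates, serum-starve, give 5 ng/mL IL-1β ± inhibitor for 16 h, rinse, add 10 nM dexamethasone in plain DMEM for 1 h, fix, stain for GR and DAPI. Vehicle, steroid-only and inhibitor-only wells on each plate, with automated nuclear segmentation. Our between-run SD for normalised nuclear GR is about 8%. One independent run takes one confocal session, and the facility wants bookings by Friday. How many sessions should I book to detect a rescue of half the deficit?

Half of a 30% deficit is 15 points on my normalised scale. The unit of replication is the run, so extra wells or nuclei won't substitute for sessions. I don't know how much of my 8% SD cancels within a plate. If I treat it as independent in each arm, the difference between IL-1β with and without inhibitor has an SD of about 11 points. A two-sided paired test at 5% then needs seven runs for just over 80% power.

Could the imaging shrink that effect? A549 cells are flat and segment well on DAPI, and 10 nM dexamethasone for an hour should give a clear shift without being an overwhelming dose. My vehicle and steroid-only wells will show the available range. An effect of the inhibitor on GR by itself also has its own control, so neither point changes the booking.

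But the 30% belongs to sustained IL-1β, and I'm rinsing it away before the hour I actually measure. If the deficit depends on ongoing p38 activity, it could fade during that hour, since phosphorylation can turn over in minutes. The rinse also removes my inhibitor, and a reversible compound would release p38 while upstream signalling may still be active. The untreated inflamed cells could recover as the inhibited cells rebound, squeezing the comparison from both sides. Sixteen hours might leave changes durable enough to survive, but I haven't shown that. If the deficit fell to 15 points, I would be chasing 7.5 and need about twenty runs, so this matters far more than the choice between six and seven.

I'll keep IL-1β and inhibitor in their respective wells through the dexamethasone hour, and book seven sessions by Friday. I'm fairly confident in that number provided the published deficit carries over to my cells, so I'll check in the first run that IL-1β clearly lowers nuclear GR before using the other six.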